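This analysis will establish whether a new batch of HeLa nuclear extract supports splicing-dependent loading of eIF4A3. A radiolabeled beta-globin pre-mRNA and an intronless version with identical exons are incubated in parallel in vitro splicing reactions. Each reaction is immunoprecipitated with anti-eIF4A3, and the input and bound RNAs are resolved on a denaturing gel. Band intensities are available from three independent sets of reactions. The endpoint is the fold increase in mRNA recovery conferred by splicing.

Use the intronless substrate as the reference, as usual. Calculate bound/input for each mRNA band, divide the spliced value by the intronless value, and average the log ratios across replicates. Intronless references can mislead when treated as unbound background in cells, where eIF4A3 and Casc3 can bind them weakly. That binding varies between reports and would need checking with a matched control IP and depletion. Here the endpoint is the gain from splicing in vitro, so any binding without splicing belongs in the denominator. We will report the ratio as a preference for spliced RNA.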